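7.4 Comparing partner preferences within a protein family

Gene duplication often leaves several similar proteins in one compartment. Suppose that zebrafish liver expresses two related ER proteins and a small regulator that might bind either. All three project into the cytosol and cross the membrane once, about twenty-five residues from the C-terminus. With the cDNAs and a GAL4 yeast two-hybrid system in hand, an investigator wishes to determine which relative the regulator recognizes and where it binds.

Begin with the complete proteins, leaving each membrane helix and tail in place. The habit of reducing a membrane protein to its soluble domain is risky for this class, because the discarded segment may be the recognition site or may bring the partners into register. Both relatives could then appear inactive. Despite the nuclear readout, tail-anchored fusions can report selective binding, possibly by reaching the inner nuclear membrane.

1. Check the predicted topology. Retain each native stop codon, and remove only a cleavable signal peptide if there is one.
2. Attach the GAL4 domain at the N-terminus, preparing a bait and a prey for every protein.
3. Prepare a parallel set terminating immediately before the helix. These reveal anchor dependence and serve as a fallback.
4. For each pair, combine two intact partners, one intact with one truncated in both ways, and two truncated partners. Exchange bait and prey, and record growth under histidine selection and the more demanding adenine selection.
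5. Include empty vectors and an unrelated tail-anchored protein of the ER, since a soluble control says nothing about adhesive helices. The two relatives provide a further test of selectivity.
6. Locate the binding region by successive N-terminal deletions that preserve the anchor. Run the controls again, as fragments may bind more widely than their parent.
7. Validate positives in fish cells by co-localization and reciprocal co-immunoprecipitation, using N-terminal tags on both anchored and truncated forms.

When truncated partners support growth, their cytosolic domains are sufficient. When only intact partners do, with controls negative and truncations expressed, the anchor region is required, whether for contact or for localization. A positive unrelated control suggests stickiness. Uniform negatives are inconclusive and warrant split-ubiquitin testing.

This approach rests on a small set of plant proteins expressed from low-copy vectors. The parallel truncations show whether anchors matter for any new pair.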